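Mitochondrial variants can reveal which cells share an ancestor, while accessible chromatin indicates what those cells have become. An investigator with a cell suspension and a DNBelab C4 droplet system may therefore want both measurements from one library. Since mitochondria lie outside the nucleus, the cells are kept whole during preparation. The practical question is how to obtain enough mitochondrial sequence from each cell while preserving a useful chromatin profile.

Success depends heavily on the fixative. Formaldehyde, although standard on 10x, performs poorly on C4, possibly because crosslinked DNA resists amplification after encapsulation. Methanol does not crosslink, and it can increase the mitochondrial fraction severalfold while improving transcription start site enrichment. Fix washed cells in 1 mL of precooled absolute methanol on ice for 10 minutes, then wash and permeabilize them for tagmentation. Make this substitution before adjusting formaldehyde concentration or adding reads. Its support is limited to a few cell types on this platform, so verify recovery in a pilot.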